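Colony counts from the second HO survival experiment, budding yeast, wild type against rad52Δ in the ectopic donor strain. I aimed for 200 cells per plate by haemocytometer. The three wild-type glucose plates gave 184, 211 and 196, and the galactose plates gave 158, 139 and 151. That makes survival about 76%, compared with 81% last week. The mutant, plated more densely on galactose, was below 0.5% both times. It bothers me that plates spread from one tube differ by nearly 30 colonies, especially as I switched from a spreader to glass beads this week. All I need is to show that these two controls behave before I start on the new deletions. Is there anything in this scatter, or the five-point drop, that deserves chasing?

No, both controls are behaving, so go ahead with the deletions. Sampling alone gives a standard deviation of about 14 colonies at 200 per plate, and yours are about 14 on glucose and 10 on galactose, so there is no sign of trouble from the beads. With three plates of each, your 76% carries a counting error of about five percentage points, making it indistinguishable from 81%. The rad52Δ strain is over 150-fold lower, as it should be.

Keep the beads, and run both controls alongside each batch of deletions. Use at least three independent cultures per genotype, each normalised to its own glucose plates. On the first pass, add galactose plates with ten and a hundred times more cells, so that a severe mutant still gives countable colonies.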